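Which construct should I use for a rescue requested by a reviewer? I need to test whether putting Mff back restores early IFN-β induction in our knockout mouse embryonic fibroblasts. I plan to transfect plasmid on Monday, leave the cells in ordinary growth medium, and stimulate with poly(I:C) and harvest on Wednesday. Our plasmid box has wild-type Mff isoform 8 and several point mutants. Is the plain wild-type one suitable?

Most people would reach for wild-type Mff, and here that is correct.

The known trouble with this rescue concerns stable expression, where wild-type Mff can become so heavily phosphorylated at S146 that it no longer supports cytokine induction. The S146A mutant gets around that when a stable line is needed. You are assaying two days after transfection with no selection. Expressed transiently like this, wild-type Mff is only partly phosphorylated and restores the IFN-β response.

1. Seed knockout and wild-type fibroblasts in six-well plates, at a density that will not leave them overgrown by Wednesday. Allow stimulated and unstimulated wells for every group.

2. On Monday, transfect the knockouts with wild-type Mff plasmid, using empty vector to bring total DNA to 1.25 µg per well. Give control knockouts and wild-type cells 1.25 µg of empty vector, so that all groups receive the same DNA load.

3. On Tuesday, replace the medium and check that the cells look healthy. Keep a spare well for a routine blot to confirm that the transfection worked.

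4. On Wednesday morning, transfect low-molecular-weight poly(I:C) at 1 µg/mL. Give the unstimulated wells reagent alone.

5. Harvest RNA 8 h later. The knockout's deficit is strong then, whereas by 24 h the wild-type response has subsided and the difference can be missed.

6. Measure IFN-β mRNA by RT-qPCR, normalize to a reference gene, and express each group relative to its own unstimulated wells.

7. Repeat with independent transfections and plot all three groups together. Rescue appears as induction clearly above the empty-vector knockout, toward wild-type levels. It need not be complete, since some cells will not take up plasmid.

Leave the mutants in the box and transfect the wild-type construct on Monday.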